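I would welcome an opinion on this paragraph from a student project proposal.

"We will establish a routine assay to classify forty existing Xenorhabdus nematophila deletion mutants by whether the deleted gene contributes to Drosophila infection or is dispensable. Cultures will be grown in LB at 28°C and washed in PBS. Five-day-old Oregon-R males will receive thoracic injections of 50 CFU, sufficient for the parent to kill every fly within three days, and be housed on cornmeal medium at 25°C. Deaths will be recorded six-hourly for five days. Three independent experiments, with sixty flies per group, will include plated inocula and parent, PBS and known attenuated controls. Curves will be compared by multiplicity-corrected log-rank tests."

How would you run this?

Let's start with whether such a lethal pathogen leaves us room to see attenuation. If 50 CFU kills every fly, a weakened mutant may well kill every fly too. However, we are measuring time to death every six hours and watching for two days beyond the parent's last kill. Is that enough to let us trust a curve that matches the parent's? Only if killing speed still responds to modest losses of virulence at this dose, and nothing in the proposal establishes that. When the inoculum comfortably exceeds what the fly can control, a somewhat weaker strain may break through just as quickly. Our attenuated control cannot exclude this, because detecting a large defect says little about a small one. With forty mutants, we risk writing off several useful genes.

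We would expect the best sensitivity where the contest is close, so that a small disadvantage delays death or lets a fly recover. We must stop short of doses so tiny that survivors simply received nothing, which happens to about one fly in twenty at 3 CFU but almost never at 10.

Let's therefore lower the parent's dose in about threefold steps until it kills most flies but leaves a few alive. We then run the screen at that dose and one threefold higher, keeping the sixty-fly groups, plated inocula and five-day follow-up. Attenuation at both suggests a larger contribution, and attenuation only at the lower dose a smaller one.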